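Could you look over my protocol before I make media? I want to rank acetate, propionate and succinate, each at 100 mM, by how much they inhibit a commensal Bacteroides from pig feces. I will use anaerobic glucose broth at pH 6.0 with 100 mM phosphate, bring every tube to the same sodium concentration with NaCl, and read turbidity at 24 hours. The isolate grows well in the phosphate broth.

Vary the phosphate before you rank anything. A buffer that is harmless alone can greatly strengthen an acid's inhibition, or turn mild stimulation into inhibition. Good growth without acid cannot reveal that.

1. Run each acid and an acid-free control at 0, 10, 50 and 100 mM phosphate, with three independent cultures and uninoculated blanks.
2. Adjust each complete medium to pH 6.0. Remeasure after sterilization and gassing, and after growth.
3. Drop the salt top-up, which might add inhibition. Matching sodium does not match ionic strength: succinate contributes about 0.25 M, and your other acids about 0.10 M. Make separate NaCl controls at those strengths.
4. Divide blank-corrected turbidity by the acid-free value at the same phosphate level. Test for changing effects by fitting turbidity against acid, phosphate and their interaction.
5. Rank at the lowest phosphate that holds pH within 0.2–0.3 units, provided neighboring levels agree. Otherwise, report each level with its final pH, since drift could also be responsible.

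Evidence for this interaction is narrow, so let your own series establish which concentration is safe.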